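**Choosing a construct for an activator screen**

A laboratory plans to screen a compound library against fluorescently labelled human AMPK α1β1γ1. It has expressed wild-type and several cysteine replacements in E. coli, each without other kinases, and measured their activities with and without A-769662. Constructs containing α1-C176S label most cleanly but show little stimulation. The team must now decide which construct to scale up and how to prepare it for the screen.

Most people would rank the constructs by fold activation and discard the weak responders as misfolded or damaged by dye. That ranking assumes that identical preparation produces identical phosphorylation. In bacteria, however, wild-type autophosphorylates β1-Ser108 on roughly half or more of its molecules, whereas C176S is expected to carry essentially none. This phosphate stabilises the drug pocket between the kinase domain and the β subunit. A screen with untreated C176S could thus miss compounds that depend on it, although the enzyme is sound.

Make the decision as follows.

1. Confirm the position. Cys176 is two residues after the threonine conventionally called Thr172.
2. Blot equal amounts of the untreated proteins for total α1, total β1, pThr172 and pSer108. Include CaMKK2-treated wild-type as a positive control. Expect no pThr172 in untreated samples, and pSer108 in wild-type but not C176S.
3. Assay C176S with A-769662 and AMP together. Synergistic activation shows that catalysis and allosteric regulation survive.
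4. Treat every candidate and wild-type with CaMKK2 and MgATP, sampling until both pThr172 and pSer108 plateau. This step matters most, because Thr172 phosphorylation allows the mutant to fill its own Ser108 site.
5. Confirm occupancy by mass spectrometry if possible, since the nearby substitution could alter pThr172 antibody binding.
6. Retest A-769662 and AMP separately, with and without labelling. Choose the construct from these results, and prepare the screening batch in the same way.

Keep some untreated C176S for following up hits. It provides Ser108-unphosphorylated enzyme with no phosphatase to add or remove.

The evidence for this behaviour is narrow and concerns bacterial α1β1γ1. Measure your own wild-type occupancy, and check other replacements or isoforms individually. The difference is unlikely to persist in a host that phosphorylates Thr172 during expression.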